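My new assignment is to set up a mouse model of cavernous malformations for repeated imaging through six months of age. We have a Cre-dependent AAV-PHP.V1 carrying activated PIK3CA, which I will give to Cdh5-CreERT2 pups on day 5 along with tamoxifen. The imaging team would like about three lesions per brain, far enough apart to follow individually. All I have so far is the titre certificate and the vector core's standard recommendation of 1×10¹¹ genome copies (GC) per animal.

Before committing a cohort, I must measure how many lesions a given dose produces, starting orders of magnitude below the core's recommendation. Their number is meant for widespread expression, whereas I want just a few founding events.

The KRAS(G12D) arteriovenous model shows how large that gap can be. With this capsid, driver and age, roughly two lesions and survival to adulthood take only 3×10⁷ GC, while an innocent-looking 1×10⁹ brings almost 60. PIK3CA could be much more or less efficient, so that only tells me where to start looking.

I'll test 1×10⁷, 3×10⁷ and 1×10⁸ GC with identical tamoxifen, include empty-vector controls, and go higher only if lesions are too scarce. I'll examine every brain in full.

Dividing dose by mean count gives me GC per lesion, and tripling that gives my candidate dose. Proportionality is an assumption, so I'll confirm the count, separation and six-month survival. Enrolment will then be the brains required, divided by the product of the surviving fraction and the usable fraction.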